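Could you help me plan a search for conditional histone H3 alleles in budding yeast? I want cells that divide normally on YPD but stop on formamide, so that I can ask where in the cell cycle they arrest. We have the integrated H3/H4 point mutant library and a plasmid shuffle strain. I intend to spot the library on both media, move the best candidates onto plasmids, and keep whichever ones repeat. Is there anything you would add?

Your shortlist could credit a substitution with a quirk of its strain. Several histone alleles grow worse on formamide, and even YPD, on plasmids in a new host, while some lose sensitivities. Nobody has established which version is more faithful, so a plasmid retest cannot decide.

Integrate each candidate at HHT2-HHF2 in a verified haploid, build a wild-type cassette strain alongside, and cross in the HHT1-HHF1 deletion. Spot several independent, sequenced integrants beside that control, then cross them and score the spores. Use for your arrests only alleles whose formamide sensitivity segregates with them.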